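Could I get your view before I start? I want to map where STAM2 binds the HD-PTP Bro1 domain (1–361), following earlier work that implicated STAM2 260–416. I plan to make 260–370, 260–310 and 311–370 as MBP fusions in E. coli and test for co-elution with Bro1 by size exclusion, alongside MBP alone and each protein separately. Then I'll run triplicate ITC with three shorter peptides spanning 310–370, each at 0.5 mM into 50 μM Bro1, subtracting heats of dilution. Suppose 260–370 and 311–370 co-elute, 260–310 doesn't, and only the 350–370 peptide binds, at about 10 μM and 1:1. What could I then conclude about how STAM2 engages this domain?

Those results would agree well, with two different methods pointing to the same short segment. The omission of residues 371–416 deserves a thought, since even an unstructured tail can carry a binding motif. However, an extra contact there would not undo binding by 350–370. To displace it as the main site, the tail would need to bind comparably or more tightly, and nothing you describe suggests that. An affinity of 10 μM is ordinary for a short motif binding an ESCRT-associated domain, so there is no obvious missing affinity to explain. The omission only limits a claim that this is the sole contact.

The ITC conditions are also adequate. With 50 μM Bro1 and a 10 μM dissociation constant, c is about 5, and a typical titration to a twofold molar excess reaches roughly 85% saturation. That supports an approximate affinity, with stoichiometry somewhat less tightly determined. Very weak contacts elsewhere could escape both assays, but would not change the assignment, and MBP alone and the untagged peptide rule out the tag as the explanation.

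You could conclude that STAM2 350–370 is sufficient to bind the HD-PTP Bro1 domain directly, at about 10 μM and 1:1, and is the principal binding site within 260–370, with 260–310 dispensable. I would go ahead as planned. Identifying the surface it occupies on Bro1, or showing that full-length STAM2 requires this segment in cells, would be follow-up work using a structure or point mutants.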